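What does your measurement actually count? Take ANGPTL3, a blood protein that inhibits a lipase when three of its chains assemble. Routine antibody tests also detect lone chains, which appear to be inactive and more plentiful, so you overestimate the inhibitor.

Or follow an oily drug's disappearance from an enzyme preparation. You call that metabolism, but much can go missing without it, possibly onto the vessel, in amounts that vary for unknown reasons. Both numbers include more than their names promise.

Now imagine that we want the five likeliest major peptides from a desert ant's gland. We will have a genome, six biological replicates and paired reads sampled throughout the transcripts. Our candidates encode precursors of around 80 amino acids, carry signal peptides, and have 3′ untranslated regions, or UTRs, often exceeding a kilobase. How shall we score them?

Count whole transcripts and we again have a mixed total, which overstates its smaller ingredient badly. Coding reads are our assembled inhibitor, or our metabolised drug. UTR reads are the lone chains, or the unexplained loss. In some ant genes they predominate, we don't know why, and a barely made peptide could enter our five.

Happily, we need no new assay, since reads have positions. So rank on coding coverage. Check each start and stop codon, count the aligned bases between them, divide by that length, and normalise before averaging replicates. Then look at each winner's coverage, and make sure that it includes the mature peptide.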